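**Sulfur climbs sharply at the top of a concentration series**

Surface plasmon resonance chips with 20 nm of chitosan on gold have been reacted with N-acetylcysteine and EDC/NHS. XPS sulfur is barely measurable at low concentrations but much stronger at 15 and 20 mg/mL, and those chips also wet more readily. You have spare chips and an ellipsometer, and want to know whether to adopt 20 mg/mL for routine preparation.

**Likely cause:** The coating may be coming off. Surplus thiol appears to dislodge chitosan and attach to the gold, which raises sulfur. Better wetting does not prove grafting. Displacement is an inference, so test your chips as follows.

**Diagnosis:**

1. Verify a pH near 6.5 in the finished reaction mixture to exclude acid dissolution.
2. Most importantly, compare dry thickness and Au 4f with a buffer-only chip. Intact films should show roughly half a percent gold or less. A thinner layer with more gold indicates detachment. An EDC/NHS-only chip is a misleading baseline because adducts thicken it.
3. Look for gold thiolate near 162 eV. Check thickness at intermediate concentrations even when this peak is absent, since loss begins earlier.

**Remedy:** Discard every condition with film loss or thiolate, and report no degree of substitution for it. Among the others, plot total sulfur multiplied by its 164 eV area fraction, and adopt the concentration where the curve first flattens. Confirm that film and thiol survive prolonged soaking in running buffer.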